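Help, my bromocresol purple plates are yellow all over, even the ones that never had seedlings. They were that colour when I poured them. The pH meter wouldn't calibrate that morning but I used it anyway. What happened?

Your medium was almost certainly too acidic when you poured it, because the uncalibrated meter gave you a wrong reading. Bromocresol purple is yellow below about pH 5.2 and fully purple above about 6.8. Since the plates started out yellow, neither the seedlings nor later contamination caused it.

To confirm, put a drop of 0.1 M KOH or NaOH on a spare plate. A purple spot means the dye is fine and the pH was low. In the unlikely event that it stays yellow, check that you used the right dye and make fresh stock. Check your recipe's target too, because even a correct pH of 5.7 gives a dull, yellowish to reddish shade, and autoclaving often lowers it a little further.

I'd remake the batch, as you can't adjust set agar evenly. Calibrate with fresh pH 7 and pH 4 buffers first. If the meter still refuses, clean the electrode, top up its filling solution if it is refillable, and soak it overnight in storage solution or 3 M KCl. If that fails, it probably needs a new electrode. A borrowed meter or narrow-range strips will do meanwhile.

For showing root acidification, use about 0.006% dye (60 mg/L) and adjust to pH 6.5 before adding the agar. Leave out MES, which would mask the change. After autoclaving, look at the colour before you pour. It should be reddish purple, and if it isn't, you can swirl in sterile KOH a drop at a time while it is still molten. Stop as soon as the colour is right, because excess alkali slows the response.

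The yellow plates can't tell you anything about acidification, but healthy seedlings can be moved to the new ones for a trial run. Press the roots gently onto the surface and keep one empty plate for comparison. You should see yellow zones along the roots within a few hours to a day.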